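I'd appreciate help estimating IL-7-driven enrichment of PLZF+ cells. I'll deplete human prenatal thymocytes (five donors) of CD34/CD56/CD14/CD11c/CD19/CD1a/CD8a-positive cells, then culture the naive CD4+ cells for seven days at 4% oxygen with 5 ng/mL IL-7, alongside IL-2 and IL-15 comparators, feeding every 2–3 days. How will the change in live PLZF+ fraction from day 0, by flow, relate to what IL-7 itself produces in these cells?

If the estimate proved misleading despite clean staining and sensible comparators, one explanation would be selective death, which a live-cell percentage cannot reveal. As a rough illustration, moving from 5% to 20% PLZF+ through death alone requires losing about 80% of the negative cells while retaining every positive one. That is unlikely with replenished IL-7 at 5 ng/mL, because mature CD4 thymocytes broadly express its receptor and survive well in it. Losses are more plausible in IL-2 or IL-15, so those wells should not be treated as neutral baselines.

Another explanation would be outgrowth of cells that escape depletion. Some gamma-delta T cells and innate lymphoid cells lack all the listed markers, express PLZF and respond to IL-7. A 1% contaminant expanding eightfold while the bulk doubles would reach roughly 4%. This could distort a small shift among total live cells, but most such cells fall outside a CD3+ TCRαβ+ CD4+ gate. CD4+ invariant NKT cells would remain, but are probably too rare to explain substantial enrichment.

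The change from day 0 should therefore be a reasonable measure of the enrichment IL-7 produces, most likely a rise reflecting preferential expansion of PLZF+ cells, provided the same CD4 T-cell gate is used at both times. Its size must be measured for each donor. Since PLZF-negative cells also survive and may divide, the fold change in fraction will understate the fold expansion of PLZF+ cells whenever total numbers grow. It does not by itself show new PLZF induction, and counting beads would convert it into absolute yield.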